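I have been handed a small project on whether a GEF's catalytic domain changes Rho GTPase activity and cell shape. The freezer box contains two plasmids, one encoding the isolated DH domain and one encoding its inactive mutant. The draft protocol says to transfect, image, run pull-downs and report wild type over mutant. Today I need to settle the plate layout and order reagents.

That ratio assumes the mutant does nothing, so I should ask what it still binds. Competing for substrate would lower activity. However, DH domains also bind myosin II, which inhibits endogenous GEFs. Competing there could free them and raise Cdc42-GTP in both samples, leaving a misleading ratio near one.

My priority is therefore a tag-only plasmid. I will divide pulled-down by total GTPase and express both fragments relative to that control, for Cdc42 and Rac1. Expression, growth factor exposure and lysis times must match.

If both rise, I will need a GEF antibody recognizing something outside the DH domain, to see whether less myosin IIB accompanies each unit of endogenous GEF. Blebbistatin, at 50 µM for 30–60 minutes, gives me a separate route to release.

Lost binding could also follow Cdc42 activation. I will check that it persists with dominant negative PAK1 and that depleting GEFs dampens the rise.

Not every lab sees this behavior, so I must measure it in our cells before building on it.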